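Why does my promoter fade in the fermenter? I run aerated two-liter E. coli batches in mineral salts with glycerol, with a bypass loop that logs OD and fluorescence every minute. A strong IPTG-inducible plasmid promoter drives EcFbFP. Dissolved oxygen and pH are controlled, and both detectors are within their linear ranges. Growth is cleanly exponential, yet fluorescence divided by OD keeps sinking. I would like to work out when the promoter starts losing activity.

Most people would smooth the ratio, mark where it turns downward, and call that the start of promoter shutdown. That could date an event that never happened. EcFbFP made at high levels in minimal medium can fade while transcription holds steady, especially on glycerol. Some of the protein is degraded, and possibly some lacks flavin. This happens inside the cells, so an online detector is as vulnerable as a plate reader.

Your best investment is a pair of new batches, one with iLOV as the working reporter and one with YFP as the comparison.

1. Keep promoter, plasmid backbone, strain and medium identical, and maintain aeration so YFP matures. Cover several IPTG levels, say 0.01 to 10 mM, in flasks before confirming your working dose in the vessel.

2. Set the optics to 450 nm excitation and 495 nm emission for iLOV or EcFbFP, and use a suitable YFP channel. Pass nonexpressing cells through the same loop and subtract their fluorescence/OD to get c. Background can be a large share of iLOV's faint signal.

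3. For each run, keep the segment where ln(OD) is straight. Its slope is μ. Differences between strains reveal burden, though matching growth does not clear EcFbFP.

4. Regress ln(c) on time to get s, then compute net production per biomass as c(μ + s). If s is about zero, you have steady state. At −μ, net production is nil, and below that, fluorescence is disappearing faster than growth can explain.

5. Believe the shutdown only if YFP confirms it. If it doesn't, pull three exponential-phase samples for a Western with equal biomass per lane. Less protein over time suggests degradation or slower synthesis. The same protein with less light suggests missing flavin. Settle on a reporter that follows YFP.

Support for iLOV extends over only about one doubling in one strain, so check agreement across the whole period you plan to analyze.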